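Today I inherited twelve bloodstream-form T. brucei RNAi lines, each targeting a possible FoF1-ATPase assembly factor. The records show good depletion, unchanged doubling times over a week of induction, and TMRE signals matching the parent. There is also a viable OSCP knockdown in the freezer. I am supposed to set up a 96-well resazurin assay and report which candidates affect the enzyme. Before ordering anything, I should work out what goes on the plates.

All twelve lines keep growing, so any defect is partial and hidden by the enzyme's spare capacity. My instinct is oligomycin, but even strong depletion may move its EC50 only about twofold. I would lose milder phenotypes in the scatter. Carboxyatractyloside blocks the ADP/ATP carrier that feeds the enzyme and can give shifts of tenfold or more.

That advantage rests on little evidence, all from structural subunits, so I will first try both drugs on the OSCP line and the parent, with and without inducer. I will choose by shift relative to scatter. Intact cells may need millimolar carboxyatractyloside, so I must check price and solubility.

After about four days of induction, I will plate induced and uninduced cells together across ten threefold-spaced doses, each with drug-free wells. My score is EC50(uninduced)/EC50(induced), reported as a lower bound if uninduced cells never reach half inhibition. Parental log ratios will set the cutoff.

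Hits will get blue native blots, carrier blots and safranin O assays. I will not read shift size as the amount of complex lost.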